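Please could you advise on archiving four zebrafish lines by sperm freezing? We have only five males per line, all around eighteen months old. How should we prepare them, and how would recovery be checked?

Five males per line should be enough, although yields can fall by eighteen months. I would strip them live, so you can collect again, and practise the whole procedure on spare wild types first.

1. Confirm genotypes and outcross each male now. This tests fertility and gives you a backup generation.
2. Condition them for three to four weeks at low density with extra live food, keeping them apart from females for the last week or two.
3. Withhold food that morning, anaesthetise in buffered tricaine, and dry the vent carefully, since water activates sperm. Collect by capillary into cold E400 extender.
4. Follow the Zebrafish International Resource Center protocol, freezing 20 µl aliquots with RMMB cryoprotectant in powdered dry ice before transferring to liquid nitrogen.
5. Aim for at least ten vials per line, split between two dewars. Collect again after three to four weeks if needed.

To check recovery, thaw one vial per batch and fertilise 100 to 200 freshly stripped eggs, with a fresh sperm control for egg quality. Count dividing embryos at three hours, then confirm healthy carriers by day five. Even 10 to 20% fertilisation is usually enough.

If yields are poor, pool males within a line or, as a last resort, dissect testes after euthanasia. Keep each line swimming until its test thaw passes.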